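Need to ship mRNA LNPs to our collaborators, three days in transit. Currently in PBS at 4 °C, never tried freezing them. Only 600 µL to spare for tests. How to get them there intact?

Ship them liquid at 2 to 8 °C. Most mRNA LNPs tolerate three days refrigerated, whereas freezing in plain PBS often causes aggregation and lost potency.

Use nearly full, sealed tubes to limit sloshing, in a shipper rated for at least 96 hours. Keep them away from frozen packs, add a temperature logger and send on Monday.

First, keep 100 µL in the fridge and put 100 µL through a four-day mock shipment, then compare size, encapsulation and expression. Size within about 10%, encapsulation within five points and similar expression would satisfy me.

In parallel, freeze two 100 µL aliquots with 10% sucrose at −80 °C and test after thawing. If they pass, dry ice is the fallback for long delays. Retain the last 200 µL to compare with what arrives.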